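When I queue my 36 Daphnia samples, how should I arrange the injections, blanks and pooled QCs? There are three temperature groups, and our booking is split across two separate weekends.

Run 18 samples each weekend, six from each temperature if your groups are equal, so that instrument differences can't masquerade as a temperature effect. Arrange them in six blocks of three, each containing one sample per temperature in random order. Spread any clones or preparation batches across both weekends too.

Make one pooled QC from equal amounts of all 36 digests, enough for about 20 injections, and freeze it in aliquots at -80 °C. Start each weekend with a blank, the facility's standard and two or three conditioning injections of the pool. Then run a measured QC, followed by three sets of six samples with a QC after each, and finish with a blank. Add blanks between sets only if carryover is noticeable. That's about 28 injections, or 42 hours at 90 minutes each including loading. If time is tight, trim conditioning runs first.

Keep the column, method and load the same, and leave the second weekend's samples frozen until needed. Use any spare time to repeat three samples from the first weekend as a direct check of the batch shift.

Include weekend as a factor in the statistical model. If the queue fails partway, move whole blocks to the next session so the groups stay balanced.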